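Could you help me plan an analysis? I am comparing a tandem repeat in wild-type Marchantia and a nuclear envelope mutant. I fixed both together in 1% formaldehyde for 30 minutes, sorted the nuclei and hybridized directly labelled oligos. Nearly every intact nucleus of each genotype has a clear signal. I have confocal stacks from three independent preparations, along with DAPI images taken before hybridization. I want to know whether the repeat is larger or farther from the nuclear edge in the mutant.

You can go ahead with the stacks you have. Fixation needs revisiting when a formaldehyde dose that suits wild type leaves mutant nuclei blank, or leaves only a minority scorable. You see the repeat in nearly every intact nucleus of both genotypes, and they were fixed alike, so keep your 1% protocol.

1. Code the file names so that you score without knowing the genotype.
2. Select intact nuclei using DAPI alone, and segment them in three dimensions. Check that their size and shape resemble those in your earlier images.
3. Segment the repeat with one thresholding rule throughout, retaining diffuse signals as well as bright ones.
4. Record signal volume and the shortest distance from the signal centre to the nuclear edge.
5. Also express these relative to nuclear volume and radius, since envelope mutants can differ in nuclear size.
6. Compare genotypes with the independent preparation as the unit of replication.

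Report the fixation conditions and both detection rates beside the measurements, and plot each preparation separately so readers can judge consistency.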